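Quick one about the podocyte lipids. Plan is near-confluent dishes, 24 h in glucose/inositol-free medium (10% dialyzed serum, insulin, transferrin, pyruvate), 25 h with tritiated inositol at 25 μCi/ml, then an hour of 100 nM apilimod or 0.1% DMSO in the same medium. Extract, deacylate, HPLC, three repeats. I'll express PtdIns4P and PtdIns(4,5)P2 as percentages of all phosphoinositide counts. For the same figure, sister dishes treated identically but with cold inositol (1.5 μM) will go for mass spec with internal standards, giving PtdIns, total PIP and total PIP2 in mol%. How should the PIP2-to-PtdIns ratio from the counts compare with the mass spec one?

Your counter responds to tritium in the headgroup, while the mass spectrometer measures molecules whether they are old or new. Each of these lipids carries one inositol, so the ratios will agree if PtdIns and PIP2 have the same specific activity and are recovered comparably.

The obvious worry is that 25 hours might not label everything to equilibrium, leaving you with a measure of incorporation rates. But inositol enters through PtdIns, and PIP and PIP2 are made from it by phosphorylation, with turnover on a scale of minutes to perhaps an hour. Even if PtdIns is still gaining label, its products will follow closely. A twofold discrepancy would need something like half of the PtdIns to sit in an unlabelled pool that does not feed PIP2, which is unlikely after a day of labelling. Starvation may change the true ratio, but your sister dishes share it, and 1.5 μM cold inositol roughly matches the tracer concentration at typical specific activities.

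The two methods also define PIP2 slightly differently, since mass spec pools the isomers that HPLC separates. PtdIns(3,4)P2 and PtdIns(3,5)P2 are normally minor beside PtdIns(4,5)P2, so even complete loss of PtdIns(3,5)P2 with apilimod would barely move the total. Recovery could matter more, because PIP2 extracts less readily than PtdIns and only the mass spec arm has standards to correct for that. With the usual acidified extraction, I would expect at most a modest downward bias in the radioactive ratio.

You should get approximately the same PIP2-to-PtdIns ratio from both methods, in both DMSO and apilimod dishes. Divide PIP2 counts by PtdIns counts and compare that with PIP2 mol% divided by PtdIns mol%, summed across acyl species. The different percentage denominators cancel, and no correction for phosphate number is needed.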